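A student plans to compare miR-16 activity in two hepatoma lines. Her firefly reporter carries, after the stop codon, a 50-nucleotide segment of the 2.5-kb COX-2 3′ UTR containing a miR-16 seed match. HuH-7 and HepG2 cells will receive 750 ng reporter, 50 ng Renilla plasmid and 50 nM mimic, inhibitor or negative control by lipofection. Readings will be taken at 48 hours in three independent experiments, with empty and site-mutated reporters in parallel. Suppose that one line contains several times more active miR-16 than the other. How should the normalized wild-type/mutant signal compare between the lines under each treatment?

With the negative control, the line with more active miR-16 should have the lower wild-type/mutant ratio, because only the wild-type reporter is repressed through the site.

A 50-nucleotide segment lacks the folding and protein-binding sites of the full UTR, so could it give a misleading comparison? That would matter if she were measuring how strongly native COX-2 is regulated. Here the segment only has to sense miR-16. Both lines receive the same site, and the mutant controls for the rest of the insert, so the missing context gives no reason to expect a different ranking.

The expected pattern therefore holds. The high-activity line has the lower ratio under control treatment. Mimic lowers the ratio in both lines, usually more in the low-activity line, narrowing the gap as repression approaches its limit. Inhibitor raises both ratios towards 1, with the larger recovery in the line that has more active miR-16.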